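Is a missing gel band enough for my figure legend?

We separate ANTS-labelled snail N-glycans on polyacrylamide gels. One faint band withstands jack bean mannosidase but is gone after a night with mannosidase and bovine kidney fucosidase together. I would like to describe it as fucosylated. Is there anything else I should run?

Most people would repeat the double digest, but that would reproduce any artefact. The kidney enzyme can harbour up to about 0.2% β-N-acetylglucosaminidase, probably enough overnight to expose a scarce GlcNAc-capped glycan to mannosidase. Your band could therefore disappear without containing fucose.

Run a glucosaminidase-only lane beside untreated material. If the band shifts, it has terminal GlcNAc. Then measure the glycan's mass to distinguish fucose (146.06 Da) from extra GlcNAc (203.08 Da), remembering that it could have both. Write "fucosylated" only if the composition agrees.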